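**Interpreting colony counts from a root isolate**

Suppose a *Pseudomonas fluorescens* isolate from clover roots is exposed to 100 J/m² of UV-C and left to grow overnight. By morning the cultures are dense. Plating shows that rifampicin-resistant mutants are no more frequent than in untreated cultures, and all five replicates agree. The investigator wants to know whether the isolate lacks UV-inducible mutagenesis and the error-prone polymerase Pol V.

Neither conclusion follows until lower doses are tested. A high dose can conceal severalfold or much greater induction, probably by killing the would-be mutants, and replicates share that bias. Even isolates with multiple Pol V operons may die readily.

Repeat at 0, 2, 5, 10, 20 and 100 J/m², counting survivors before dark regrowth. Calculate induction as median irradiated mutant frequency divided by median untreated frequency. This range is provisional, so check that its low end gives good survival. Only then does a negative merit "not detected". Claims about Pol V require genetic evidence.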